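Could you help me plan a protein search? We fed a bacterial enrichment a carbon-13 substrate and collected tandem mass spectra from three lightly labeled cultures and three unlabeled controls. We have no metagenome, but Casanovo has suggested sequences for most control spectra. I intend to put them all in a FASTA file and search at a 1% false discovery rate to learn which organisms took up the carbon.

Keep only predictions scoring above 0.99 before you build that file. Weaker predictions include wrong sequences with the same mass as real peptides. Because they were fitted to your spectra, they can outscore both the true sequences and the decoys, crediting the label to the wrong organism or none. Deleting those matches afterward will not bring the right ones back. Filtering first sacrifices some true peptides but can free more from competition. Treat 0.99 as a starting point, and compare fresh searches at neighboring cutoffs for replicated labeled peptides matching plausible reference proteins.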